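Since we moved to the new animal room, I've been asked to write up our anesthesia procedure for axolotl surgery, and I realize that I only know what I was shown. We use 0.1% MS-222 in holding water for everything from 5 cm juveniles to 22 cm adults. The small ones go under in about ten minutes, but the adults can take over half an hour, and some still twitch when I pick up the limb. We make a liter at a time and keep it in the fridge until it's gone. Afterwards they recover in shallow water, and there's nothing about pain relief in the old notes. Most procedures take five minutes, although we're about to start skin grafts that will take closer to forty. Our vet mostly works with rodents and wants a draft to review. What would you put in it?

I'd propose size-based dosing, fresh buffered solution and analgesia:

- Make MS-222 daily, since it degrades. It's acidic, so adjust to pH 7.0 to 7.5 with bicarbonate, and use at tank temperature.
- Start with 0.1% for juveniles and 0.2% for adults, allowing 15 to 30 minutes. Operate only once righting and toe pinch responses disappear.
- For grafts, cover body and gills with gauze soaked in 0.1%, checking reflexes and gill blood flow every five minutes. Pilot this first, and rinse with clean water if circulation weakens.
- Ask the vet about butorphanol (0.5 mg/L bath), noting that axolotl evidence is limited.
- Recover animals individually, just submerged in aerated holding water, until swimming. Check wounds and feeding daily, with agreed humane endpoints.

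Log induction and recovery times, and get ethics approval for the changes before grafting.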